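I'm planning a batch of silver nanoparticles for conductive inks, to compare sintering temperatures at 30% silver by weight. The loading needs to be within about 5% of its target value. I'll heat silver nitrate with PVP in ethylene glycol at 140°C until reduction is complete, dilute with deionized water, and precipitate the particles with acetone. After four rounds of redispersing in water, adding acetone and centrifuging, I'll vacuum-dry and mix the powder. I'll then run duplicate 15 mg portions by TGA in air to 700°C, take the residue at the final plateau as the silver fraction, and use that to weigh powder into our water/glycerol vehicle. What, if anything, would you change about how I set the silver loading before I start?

A 5% relative tolerance on 30% silver allows roughly 28.5 to 31.5% in the ink. The method meets that if the TGA residue is silver and the portions tested resemble the powder actually weighed out.

I start with what survives at 700°C in air. PVP should burn away, and water, acetone and glycol will leave earlier. Char would concern me under nitrogen, but much less in air with a final plateau. Silver oxide decomposes well below that temperature, while metallic silver has negligible volatility there, so neither oxygen uptake nor metal loss should matter.

Could something else be counted as particle silver? Leftover silver nitrate would decompose to metal, but complete reduction and four aqueous washes should leave very little. The recipe contains no sodium salt or other appreciable source of ash, and the water is deionized. An elemental assay after digestion would therefore add work without much prospect of changing the number.

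Next I compare the powder in the pan with the powder going into the ink. PVP may distribute unevenly during drying, but you mix afterward, and duplicates should reveal serious unevenness. At 15 mg, even a 50 microgram baseline error is only about 0.3%. PVP also absorbs moisture, so the stock could gain weight after analysis. Yet if the powder were one tenth polymer, and that polymer gained a fifth of its weight in water, the loading would fall by only about 2% of its value. That is inside your tolerance, and using one batch gives every sintering temperature the same polymer content.

I would go ahead without changing the method. Take the mean residue as a fraction of the initial powder mass, divide 0.30 times the desired ink mass by that fraction, and weigh out that much powder, making up the remaining mass with vehicle. My only check would be that the planned duplicates agree within about one percentage point. I am confident this will put the loading within your tolerance.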